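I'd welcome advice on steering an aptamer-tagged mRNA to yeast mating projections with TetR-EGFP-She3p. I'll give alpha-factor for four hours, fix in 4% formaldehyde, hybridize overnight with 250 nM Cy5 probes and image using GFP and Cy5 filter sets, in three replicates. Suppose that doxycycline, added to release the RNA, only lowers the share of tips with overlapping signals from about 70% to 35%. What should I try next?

The TetR-EGFP-She3p fusion should stay at the tip whether or not it holds RNA, so any green signal leaking into the Cy5 channel would look like overlap that resists doxycycline. With these dyes, however, that is not a credible source of your 35%. EGFP is excited near 490 nm and emits near 510 nm, whereas Cy5 is excited near 650 nm and emits near 670 nm. Standard filter sets separate them very well in both directions, so I would treat the Cy5 signal as independent of EGFP and work on the release.

The drop from 70% to 35% suggests that the switch works at least partly. I would first change when you add doxycycline. Preventing delivery is easier than clearing RNA already at the tip, which may linger in the confined projection after TetR lets go. Add the drug a few hours before alpha-factor and keep it present throughout the four-hour arrest. In the same experiment, try your current concentration and roughly threefold and tenfold higher, using fresh, light-protected stock and confirming that projections still form normally.

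Run an aptamer-free version of the reporter alongside to establish the floor. An abundant, untargeted mRNA will overlap some tips by chance, so complete release need not give 0%. Also measure Cy5 intensity at the tip relative to the rest of the cell, because a yes-or-no score counts a faint remnant the same as a bright focus.

If the aptamer-free reporter also scores near 35%, release is already essentially complete. If it scores much lower and pretreatment or more drug closes the gap, adopt that condition. If the gap persists, lower the fusion's expression or reduce the number of aptamer copies, since excess protein and multiple binding sites both help weak residual binding retain the RNA.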